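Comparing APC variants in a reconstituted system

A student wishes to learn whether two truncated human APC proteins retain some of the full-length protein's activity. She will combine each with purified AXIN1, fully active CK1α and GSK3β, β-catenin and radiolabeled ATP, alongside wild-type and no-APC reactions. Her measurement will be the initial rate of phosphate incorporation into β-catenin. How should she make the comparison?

She should compare the rates directly, with the kinases fully active. Partly active APC truncations can look inactive when this complex is assayed by the poly-ubiquitylated β-catenin accumulated over 15 to 60 minutes. There, wild type adds only moderately to the APC-free reaction, and partial GSK3 inhibition is used to widen the difference. Her readout is the initial rate of phosphorylation, on which wild-type APC already has a large effect, so she needs no inhibitor.

The reactions should share a master mix and contain equal concentrations of each APC protein, with matching buffer in the no-APC tube. She starts them with ATP, quenches aliquots at several early times, separates the proteins on a gel and quantifies label in the β-catenin band. She then fits a line to the linear portion of each time course and divides its slope by the no-APC slope.

After independent repeats, she should report a truncation whose rate lies reliably between the two references as partly active in stimulating phosphorylation.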